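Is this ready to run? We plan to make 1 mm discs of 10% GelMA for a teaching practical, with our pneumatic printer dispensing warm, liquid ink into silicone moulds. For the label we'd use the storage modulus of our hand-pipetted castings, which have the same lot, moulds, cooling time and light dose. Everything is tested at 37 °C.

Best answer: You're carrying a number from one preparation to another, which misleads when they differ in something the number depends on. A moisture rule suited to artificial soil, for instance, leaves earthworms too dry in natural soils, whose fine pores grip water harder.

GelMA has such a trap. Printed into a gelatin microparticle bath, it can be over 16 times softer than a casting, even at full infill, probably because trapped particles melt out and leave pores.

That takes a bath, though. Your ink pools in a mould and cures there, just as it does from a pipette. These discs are castings, whichever tool fills the mould, so cast measurements describe them. Label them with your existing modulus and its test temperature, and run as planned.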